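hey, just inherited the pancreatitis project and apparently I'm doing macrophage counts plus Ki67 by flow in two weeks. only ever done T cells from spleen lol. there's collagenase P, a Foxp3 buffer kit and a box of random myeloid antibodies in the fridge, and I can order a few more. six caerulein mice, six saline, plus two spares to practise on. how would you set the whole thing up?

I'd run one panel with counting beads, surface staining first and Ki67 after your Foxp3 kit. Aim for fixable viability dye, CD45, CD11b, Ly6G, Siglec-F, Ly6C, CD64, MerTK, F4/80, CD11c, MHCII and Ki67. Order any gaps now, plus Fc block, beads, DNase I and soybean trypsin inhibitor.

Pancreas digests itself, so work quickly. Perfuse with cold PBS, remove lymph nodes and fat, weigh, and save a weighed piece for histology. Mince into 3 to 5 ml HBSS with calcium, 0.5 to 1 mg/ml collagenase P and 0.1 mg/ml each of DNase and inhibitor. Shake at 37°C for 15 to 20 minutes, quench with cold buffer containing FBS, and filter at 70 µm.

Stain for viability, Fc block, surface stain, fix for 30 minutes, then stain Ki67 in perm buffer. Gate live CD45+ singlets, exclude Ly6G+ and Siglec-F+ cells, and take CD11b+ F4/80+ cells positive for both CD64 and MerTK as macrophages, separating out Ly6C-high monocytes. Monocyte-derived dendritic cells also carry F4/80 and, if dividing, can inflate macrophage Ki67. Gate dendritic cells as CD11c+ MHCII+ among the non-macrophages and score Ki67 in each population separately. Report cells per pancreas as well as per gram, since oedema inflates weight.

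Use one spare to test digestion and titrate antibodies, and the other for a full rehearsal, ideally after caerulein if your protocol allows. Include a Ki67 FMO, because macrophages are autofluorescent, and marrow as a positive control. If viability is poor, shorten the digest. On the day, process batches of four with both groups in each.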